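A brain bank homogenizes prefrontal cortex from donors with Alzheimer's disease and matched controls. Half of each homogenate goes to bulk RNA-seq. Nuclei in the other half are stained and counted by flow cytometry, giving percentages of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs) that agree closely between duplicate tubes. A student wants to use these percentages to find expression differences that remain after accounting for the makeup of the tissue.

Adjust for the measured composition as usual, including OPCs.

**When would OPCs be left out?** They are excluded by default when cortical composition is inferred from BRETIGEA's markers. Its OPC genes intercorrelate at roughly 0.1, and random subsets give conflicting estimates.

**Why does that not apply here?** These percentages come from reproducible counts of nuclei. No expression marker list was involved, so there is nothing to correlate or resample.

**What goes into the model?** Enter diagnosis, the usual covariates and the percentages, omitting one type as the reference if they total 100%.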